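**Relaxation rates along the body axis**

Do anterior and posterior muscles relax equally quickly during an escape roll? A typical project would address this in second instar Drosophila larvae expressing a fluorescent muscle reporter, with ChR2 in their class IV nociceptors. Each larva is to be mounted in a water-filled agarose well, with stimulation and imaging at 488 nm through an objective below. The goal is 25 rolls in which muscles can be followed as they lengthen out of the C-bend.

The size of this experiment depends chiefly on how often relaxation faces the objective. Fifty rolls might seem sufficient, but about four fifths will show muscles contracting into the bend, leaving only around ten of the required kind. Contracting views serve well for recruitment timing but cannot be relied upon for the end of activation. Clockwise and counterclockwise rolls occur in similar numbers, so direction gives no warning of the imbalance.

Its origin remains unresolved. Larvae roll toward the side receiving nociceptive input, and the neurons closest to the light may be excited most. That side is also lowest and faces the glass, however, which makes gravity and surface contact possible causes too.

Proceed in the following order.

1. **Count the phases.** In about 20 pilot or archived rolls, note whether the facing muscles shorten into the bend or lengthen out of it. Retain the arrangement if both are similarly common.
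2. **If relaxation is infrequent, test stimulation from the far side.** The 488 nm imaging light itself excites ChR2, and it has yet to be shown that it can be dimmed sufficiently. A reversal of the imbalance means that light position can select the phase. No change leaves the explanation undecided.
3. **If views are still lacking, record more rolls.** This requires no knowledge of the cause. As a starting estimate that has not been put to the test, multiply the desired views by six, giving 150 rolls here. Prepare many times that number of larvae, because only a small fraction will roll.
4. **If the cost is prohibitive, try activating the Goro command-like neurons.** They lie downstream of the nociceptors, although some rolling pathways bypass them. Both orientations occur with this trigger, but whether relaxation is seen more often must be checked. Repeat the 20-roll count and adopt it only if that proportion increases.

Commit to the arrangement that can supply 25 relaxing views, and calculate the rates from those views alone.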